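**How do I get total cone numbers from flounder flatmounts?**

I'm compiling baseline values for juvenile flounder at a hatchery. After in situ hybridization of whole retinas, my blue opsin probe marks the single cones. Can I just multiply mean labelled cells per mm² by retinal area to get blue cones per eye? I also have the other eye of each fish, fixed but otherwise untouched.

That total could be too low, because hybridization apparently knocks cones off the retina. Let the probe identify the cells, and count them in the untouched eye. First check intact patches throughout the labelled retina. If the signal occupies essentially all single cones and nothing else, mount the other retina unhybridized and count single cones by morphology in roughly 200 systematic random frames. Multiply their mean density by that retina's own area. Evidence across species is sparse and there is no standard correction, so compare both eyes to gauge your shortfall.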